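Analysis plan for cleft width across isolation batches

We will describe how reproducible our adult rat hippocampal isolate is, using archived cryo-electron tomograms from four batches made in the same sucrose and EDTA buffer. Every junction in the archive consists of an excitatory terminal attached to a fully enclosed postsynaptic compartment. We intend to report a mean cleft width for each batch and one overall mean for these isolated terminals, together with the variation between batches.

A single overall mean is appropriate for this archive. Averaging becomes misleading when terminals with an open postsynaptic patch are mixed with sealed ones, because in some rat hippocampal preparations the open clefts are several nanometers wider. The result then moves with the proportions of the two kinds. Here every postsynaptic compartment is enclosed and the buffer is constant, so there is no such mixture to separate.

We will measure perpendicular to the cleft, from the center of the presynaptic membrane to the center of the postsynaptic membrane, at evenly spaced positions. Those readings will be averaged to give one width per terminal, which prevents large junctions from dominating. The analyst will work with batch identities concealed.

Terminal widths will then be averaged within each batch. Since reproducibility is the question, the batch will be the unit of replication, and the figure will show individual terminals beside their batch means.

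We will report the average of the four batch means, with their standard deviation, as the cleft width of sealed terminals isolated in this buffer.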